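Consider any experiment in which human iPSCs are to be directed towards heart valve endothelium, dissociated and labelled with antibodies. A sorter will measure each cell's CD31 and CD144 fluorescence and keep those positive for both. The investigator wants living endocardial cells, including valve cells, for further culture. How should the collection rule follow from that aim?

Both antibodies recognise endothelium in general. A cell's fluorescence reflects how much antibody it binds, so endocardial and vascular cells alike pass this gate. A more selective rule follows in four steps.

1. The positive marker must cover every wanted cell. In human fetal heart, NPR3 RNA covers chamber endocardium but is undetected in valve endothelium. LEPR RNA covers both, which favours LEPR.
2. The negative marker must belong to the unwanted cells. CLDN5 RNA is abundant in that heart's vessels and essentially missing from its endocardium.
3. The markers must work on living cells. In day 6 Cai cultures, staining separates LEPR+ CLDN5− from CLDN5+ cells, and both can be replated. The rule to try is therefore live, CD144+, LEPR+ and CLDN5−.
4. Selection forces a difference in those stains, even within one continuous population. Identity must therefore rest on other genes.

Measure endocardial ADGRG6, ART4 and TMEM108 and vascular PDGFB, A2M and PREX2 in both fractions and the parent pool. Accept enrichment when your fraction leads on the former and trails on the latter, and claim valve cells once valve genes are confirmed.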